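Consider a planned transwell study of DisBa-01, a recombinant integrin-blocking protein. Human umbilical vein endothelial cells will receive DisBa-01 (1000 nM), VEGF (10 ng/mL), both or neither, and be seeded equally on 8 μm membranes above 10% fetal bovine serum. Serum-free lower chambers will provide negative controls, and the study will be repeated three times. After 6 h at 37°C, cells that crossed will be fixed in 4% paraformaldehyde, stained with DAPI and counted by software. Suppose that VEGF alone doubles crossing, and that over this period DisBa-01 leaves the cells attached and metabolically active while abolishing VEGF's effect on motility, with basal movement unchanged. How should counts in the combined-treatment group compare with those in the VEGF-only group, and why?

The obvious expectation is that the combined-treatment count will be about half the VEGF-only count. If untreated cells give 100 nuclei per field, VEGF should give about 200, and removing its effect on motility should bring that back to about 100.

Transwell counts also depend on attachment, survival and division. An integrin blocker could lower them simply by detaching or killing cells, but here the cells remain attached and metabolically active, and their basal movement is intact. VEGF could raise counts through proliferation, but 6 h is only a fraction of an endothelial cell cycle of roughly a day, far too short to explain a doubling. Seeding and the serum attractant are the same in both groups.

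The straightforward expectation therefore holds. Combined treatment should give roughly 50% of the VEGF-only count, similar to untreated and DisBa-01-only wells and above the serum-free controls, because DisBa-01 removes the VEGF-driven increase while leaving migration towards serum intact.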